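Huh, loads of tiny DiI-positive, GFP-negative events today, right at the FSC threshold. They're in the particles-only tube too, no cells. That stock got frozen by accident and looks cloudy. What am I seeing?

Those are almost certainly aggregated or fused particles from the freeze. Intact LNPs are mostly too small to trigger on FSC, but freezing without cryoprotectant makes clumps that just cross the threshold. They carry DiI and make no GFP, and finding them without cells rules out cell debris as the main source. Precipitated DiI could contribute, but the remedy is the same.

I'd retire that stock and use an unfrozen or fresh batch. Vortexing won't reverse fusion, and filtering removes an unknown share of the dose. To confirm, run buffer alone, good stock and frozen stock at the same dilution for the same time. DLS should show increased size and polydispersity, and RiboGreen with and without Triton will show whether RNA has leaked.

For today's files, draw the cell gate on untreated cells, exclude the tiny events, and check that the particles-only tube leaves that gate nearly empty. Even so, repeat any potency comparison, because aggregates change the delivered dose and can stick to cells, inflating apparent uptake. If they were swamping acquisition, flush the cytometer before the next samples.

Keep the replacement at 4 °C, away from the back wall of the fridge. If you need to freeze it, add about 10% sucrose, store single-use aliquots at −80 °C, and test one after thawing.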